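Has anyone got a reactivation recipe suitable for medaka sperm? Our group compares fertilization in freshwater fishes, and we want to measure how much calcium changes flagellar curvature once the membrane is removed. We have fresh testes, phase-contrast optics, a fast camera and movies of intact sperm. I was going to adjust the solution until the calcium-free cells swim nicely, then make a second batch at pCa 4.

Choose your ATP concentration at pCa 4, starting near 50 µM, and give the calcium-free cells that same concentration. In zebrafish, adding ATP makes flagella beat faster while fewer of them start, and calcium worsens the loss. Around 150–200 µM can silence a calcium sample while some controls still move. The mechanism is unknown and the evidence is limited. Many species tolerate millimolar ATP, so you need to check medaka directly.

1. Make a base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.
2. Mix sperm into 20 volumes of base with 0.1 mM EGTA. Hold them on ice for no more than an hour.
3. Dilute aliquots into 10 volumes of base with 50, 100, 150 or 200 µM ATP. Prepare each level with 0.1 mM EGTA and, separately, with 0.1 mM CaCl₂ (nominally pCa 4). Include 50 µM ADP throughout to reduce scatter in frequency.
4. Count moving and still cells, and measure frequency separately. Extend the series upward if reactivation in calcium remains good at 200 µM.
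5. Adopt the level giving the most steadily beating cells in calcium, even if another gives a faster beat. This choice matters most, and it needs repeating if you change buffers. Should only the calcium slides fail, try less ATP first.
6. Record sperm with stuck heads and free tails at about 100 frames per second, or faster if needed to trace at least five frames within one cycle.
7. Fit each cell's pooled tangent angles to θ(s) = κs + b, where s is arc length and |κ| is asymmetry. Residuals should oscillate evenly. If they are skewed, analyze regions of the tail separately.

Publish the beating fraction with the curvature values, and do not treat the reactivated frequencies as natural swimming rates.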